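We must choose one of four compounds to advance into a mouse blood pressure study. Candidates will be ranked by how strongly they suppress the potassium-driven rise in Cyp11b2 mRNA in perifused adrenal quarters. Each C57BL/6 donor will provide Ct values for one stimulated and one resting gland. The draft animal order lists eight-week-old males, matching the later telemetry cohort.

**Donors.** The screening order will be changed to females. Moving from 3 to 5 mM K+ for 90 minutes approximately doubles Cyp11b2 in female fragments, whereas male fragments are expected to stay flat. Percent inhibition divides by the vehicle response, so a ranking from male tissue would rest on a denominator near zero and could advance a compound by chance.

**Preparation.** Donors will eat chow containing less than 0.02% potassium overnight, a step of unproven necessity. Tissue will equilibrate for 30 minutes and receive treatment for 60 minutes before stimulation and throughout it.

**Entry criterion.** Because support for the sex difference is slim, ranking will begin only after our own vehicle pilot gives a ΔΔCt near −1. Here ΔΔCt is the stimulated gland's reference-normalized Ct minus the resting gland's. The pilot's standard deviation, s, sets group size at 16s²/d² for 80% power to detect d cycles.

**Selection.** We will test each candidate's ΔΔCt against vehicle and rank by 100 × (Fvehicle − Fcompound)/(Fvehicle − 1), where F = 2^(−mean ΔΔCt).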